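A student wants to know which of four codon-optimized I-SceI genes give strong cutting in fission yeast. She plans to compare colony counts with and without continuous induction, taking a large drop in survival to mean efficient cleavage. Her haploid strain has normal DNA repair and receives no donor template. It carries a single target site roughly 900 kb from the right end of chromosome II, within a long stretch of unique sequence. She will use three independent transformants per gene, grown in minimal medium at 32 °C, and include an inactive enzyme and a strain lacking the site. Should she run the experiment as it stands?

The assay depends on whether a cut cell usually fails to form a colony, so the possible fates of the broken chromosome decide the matter.

Precise end joining would restore the target, which continuous induction would expose to cutting again. Fission yeast spends much of its cycle in G2 and readily repairs from the sister chromatid, but that also restores the site, and an efficient enzyme will tend to cut both sisters. Such repair should mainly rescue cells carrying a weak enzyme, which helps make the intended distinction.

Permanent escape requires losing the site or the enzyme's activity. The strain is haploid and has no donor, so there is no homolog or supplied template from which to copy an uncuttable sequence. Unique flanking DNA makes annealing between nearby repeats unlikely. Mutagenic end joining will produce some survivors, but these should be far too few to conceal a large drop. Healing the break with a new telomere would discard roughly 900 kb containing many essential genes, so that route should not yield colonies either.

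Cells could also die for reasons unrelated to the target. The strain lacking the site tests for off-target cutting and general toxicity, while the inactive enzyme tests for the burden of expression. Three independent transformants guard against an unrepresentative clone. Minimal medium at 32 °C is an ordinary growth condition. A slowly induced promoter might permit a few initial divisions, but sustained strong cutting should still stop those cells short of a normal colony.

She should run the experiment as it stands. A large drop that requires both active enzyme and the target site is very likely to indicate efficient cleavage, which is enough to identify the strong genes.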